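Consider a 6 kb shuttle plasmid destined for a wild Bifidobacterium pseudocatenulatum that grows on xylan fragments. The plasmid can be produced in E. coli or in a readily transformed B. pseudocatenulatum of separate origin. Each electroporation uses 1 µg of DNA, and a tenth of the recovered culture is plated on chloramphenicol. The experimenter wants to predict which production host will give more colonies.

Most people would pick the relative, reasoning that some methylation must beat none. To examine this, note that a colony requires a plasmid to enter, escape cutting and replicate.

In a simple model, each of n exposed restriction sites is cut independently with probability p. Unmethylated plasmid survives with probability (1 − p)^n. Suppose a donor protects k sites but creates m targets for methylation-dependent enzymes, each cut with probability q. Survival becomes (1 − p)^(n − k) × (1 − q)^m. The ratio of donor-derived to unmethylated survival is therefore (1 − q)^m / (1 − p)^k.

A matched donor has k = n and m = 0, so it helps. Another strain, even within the species, may have k = 0 and m above zero, giving a ratio below one. Hence, produce the plasmid in dam⁻ dcm⁻ E. coli unless the donor derives from the recipient or demonstrably matches it.

The methylation-dependent cutting is an inference, and the penalty's size is uncertain. Measure the ratio with triplicate transformations of one cell batch, including a no-DNA control and dividing each count by 0.1 µg.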